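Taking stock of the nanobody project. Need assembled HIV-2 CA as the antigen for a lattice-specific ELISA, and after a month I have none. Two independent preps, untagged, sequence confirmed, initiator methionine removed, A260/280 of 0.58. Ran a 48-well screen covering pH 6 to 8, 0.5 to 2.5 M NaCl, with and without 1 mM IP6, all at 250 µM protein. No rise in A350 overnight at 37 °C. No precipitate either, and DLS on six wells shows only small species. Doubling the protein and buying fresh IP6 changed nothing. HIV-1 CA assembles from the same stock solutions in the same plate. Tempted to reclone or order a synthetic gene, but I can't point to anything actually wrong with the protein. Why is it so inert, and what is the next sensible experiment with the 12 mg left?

Your protein is probably fine, and the likeliest problem is the NaCl. HIV-2 CA is much more sensitive to the anion than HIV-1 CA. It can stay unassembled in molar chloride, even with IP6, yet assemble within minutes in glutamate. Results vary between labs, so test a little first. Another NaCl screen or a resynthesized gene is unlikely to help.

1. Spend 1 mg on 200 µM CA in 50 mM HEPES pH 7.0, 1 M potassium glutamate and 1 mM IP6, beside a matched NaCl control. Add protein last and follow A350 for an hour at 37 °C, longer if sluggish. Confirm cones and tubes by negative stain because precipitate also raises A350. Lower pH gives mostly spheres.
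2. If that fails, spend 2 mg on a crowding test, using 250 µM CA, 2 mM IP6 and 5 to 15% PEG 8000 at pH 6 and 7, again judged by negative stain. A thermal melt and a nonreducing gel will check the less likely explanations, misfolding and oxidation. Only a bad result would justify repurifying or treating with fresh reductant.
3. The next fallback is templating on nickel liposomes, which concentrates and orients the subunits. Add a C-terminal His6 by PCR, preserving Pro1 for the mature N-terminal hairpin. Start with DOPC containing 10 to 15% DGS-NTA(Ni), extruded at 50 to 100 nm. Mix about 1 mM lipid with 50 µM tagged CA and 1 mM IP6 in HEPES pH 7.4 with 100 mM NaCl for 30 to 60 minutes at 37 °C, avoiding EDTA, imidazole and DTT.
4. Look for ordered lattice by EM, with nickel-free liposomes as a control, since co-pelleting only proves binding.

Keep the rest frozen for scaling up and as the soluble competitor for demonstrating lattice specificity. For the ELISA, keep IP6 in every buffer. Glutamate particles may also need their salt, which could assemble your competitor, so check by pelleting that particles survive and competitor stays soluble in your assay buffer. With liposomes, include 1% biotinylated lipid, capture on streptavidin and leave out Tween. Bare liposomes will give the background. The nanobodies must then have no His tag, or they will bind the nickel lipid and all look positive.

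If the particles prove too fragile, try disulfide-stabilized hexamers modeled on the HIV-1 designs, accepting that they may crosslink poorly in HIV-2, need validating and will miss epitopes between hexamers.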